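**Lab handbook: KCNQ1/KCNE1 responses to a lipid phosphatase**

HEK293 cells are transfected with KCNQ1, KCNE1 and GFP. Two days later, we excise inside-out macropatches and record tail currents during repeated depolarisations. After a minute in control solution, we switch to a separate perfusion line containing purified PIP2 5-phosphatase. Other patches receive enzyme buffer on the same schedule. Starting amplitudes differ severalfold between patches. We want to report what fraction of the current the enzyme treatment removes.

A before-and-after ratio captures an enzyme's whole effect only if the enzyme has not acted before the first measurement. That condition can fail in cells expressing Pseudojanin and its anchor, because the phosphatase works even without rapamycin and can leave very little KCNQ1/KCNE1 current. Experience differs between labs, so anyone using those constructs should check uninduced current density against phosphatase-dead controls.

Here, the cells express only the channel and GFP. The added enzyme first meets the membrane when the perfusion is switched, so it cannot have lowered the baseline. Normalise each patch to itself as usual.

1. Average the last few peak tail currents before the switch. This is a valid pretreatment reference, and averaging reduces noise.
2. Measure the tails again at a fixed time after the switch, using the same voltage, pulse length and interval. This channel activates slowly, so changing the protocol would itself change the amplitude.
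3. Correct both measurements for leak in the same way, and exclude patches whose seals failed. A growing leak can mask a falling current.
4. Calculate R = current after / current before for each patch. This removes differences in amplitude due to the number of channels captured.
5. Calculate R for the buffer patches at the same times after excision. This current runs down in excised patches, and that loss should not be credited to the treatment.
6. Calculate the fraction removed = 1 − (mean enzyme R / mean buffer R). This expresses the effect relative to the current expected after rundown alone.
7. Report that fraction with its confidence interval, the individual ratios and the number of patches. Patches are the replicates, since successive sweeps are not independent.

No extra transfection groups are needed to validate this baseline. The ratio, corrected for rundown, answers the question.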